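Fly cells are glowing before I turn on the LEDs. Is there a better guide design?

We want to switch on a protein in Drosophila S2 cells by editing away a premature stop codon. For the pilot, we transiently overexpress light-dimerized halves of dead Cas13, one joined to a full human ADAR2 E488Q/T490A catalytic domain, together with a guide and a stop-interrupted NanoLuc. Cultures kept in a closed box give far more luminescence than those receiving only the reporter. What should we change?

Best answer: Probably the enzyme. Abundant hyperactive ADAR2 can fix that codon without being targeted, and a guide tends to add just a little extra. Even a perfect redesign would leave the untargeted editing behind. E488Q/T490A buys stronger induction at the price of more leak.

Evidence across cell types is thin, so check yours by omitting the guide and the other Cas13 half while holding deaminase levels steady. If most of the glow above reporter-only survives, try wild-type and E488Q versions side by side. Pick whichever separates light from dark best while making enough protein.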